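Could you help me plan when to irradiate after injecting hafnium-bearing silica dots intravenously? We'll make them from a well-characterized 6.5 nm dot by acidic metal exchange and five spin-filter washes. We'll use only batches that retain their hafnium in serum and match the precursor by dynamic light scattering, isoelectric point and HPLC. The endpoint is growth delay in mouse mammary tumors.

Metal leakage would be most people's first thought, and your serum test already screens for it.

What catches my eye is a possible sorting step applied to something barely small enough for urinary excretion. The kidney discriminates sharply at roughly 6–8 nm, whereas scattering, which grows as the sixth power of diameter, hardly registers the loss of small particles. An animal can thus distinguish two batches that the instrument cannot.

I can't say this happens with your dots, but the exchange and washes might leave a population 1–2 nm larger. At the precursor's interval, hafnium could still be abundant in normal vessels, costing you the selectivity you want.

Don't accept those three matches as evidence of unchanged pharmacokinetics. Have precursor and product sized in one session by Taylor dispersion with ICP-MS detection, fitting a sum of Gaussians to separate dots from fragments. Then settle the question in your tumor model, even if the sizes agree. Give each at the treatment dose, and collect at least three mice at the precursor's interval, 1, 4 and 24 hours and 7 days. Measure the metals in blood, tumor, kidney, liver, spleen and tissues in the beam. Pick a time with plenty left in the tumor and little in blood or neighboring tissue, even if uptake peaks sooner.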